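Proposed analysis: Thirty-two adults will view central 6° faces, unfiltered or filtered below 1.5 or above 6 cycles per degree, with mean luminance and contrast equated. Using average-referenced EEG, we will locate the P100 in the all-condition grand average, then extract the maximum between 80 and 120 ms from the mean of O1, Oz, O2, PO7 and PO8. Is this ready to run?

Review: Many referees would ask about brightness differences, but the images will be equated. My reservation is that the plan trusts two summaries, one over electrodes and one over conditions. A summary follows the majority and can look normal while a minority does something quite different. Yeast with poorly protected chromosome ends can grow normally as a culture, for instance, while a damaged minority of cells supplies most of the mutations.

Here the minority is the high-pass condition. With such stimuli, O1, Oz and O2 can all peak negatively, probably through overlap with an early negativity evoked by fine detail. The two positive conditions can mask this in the grand average. The electrode mean would then set negative voltages against positive ones, understating the high-pass P100, and the script might report a window boundary as its latency.

Please revise before running. Specify PO7 and PO8 for all conditions. Because results across laboratories are mixed, plot each condition at all five sites, with scalp maps near 100 ms, and retain only sites with a positive peak in every condition, regardless of effect size. Assume no ordering of amplitudes or latencies, as laboratories disagree on both. Replace the window with 60 to 140 ms, extended for all conditions if any peak lacks room. Then take the highest local maximum at each electrode, and confirm that it precedes the N170.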